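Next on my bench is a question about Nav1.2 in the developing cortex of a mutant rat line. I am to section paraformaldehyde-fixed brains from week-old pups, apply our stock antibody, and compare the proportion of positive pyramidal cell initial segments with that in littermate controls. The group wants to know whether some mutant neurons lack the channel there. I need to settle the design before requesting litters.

A quick count could label segments as empty when they still contain channel. For Nav1.6 in mouse Purkinje cells, a mutant deficit after paraformaldehyde can be absent under a different protocol, and I should check for the same behavior with Nav1.2 in rats. A low count here might mean real absence, a masked epitope or weak antibody, or a reduced amount that falls under the detection limit. The count alone would favor none of these.

I'll run two Nav1.2 antibodies on both paraformaldehyde and glyoxal tissue. Glyoxal with the unfamiliar antibody goes first, although it may stain young cortex no better. Ankyrin-G will be my landmark throughout, since these neurons have no pinceau. Each pup gets a blinded positive fraction and an unsaturated intensity measurement.

Paraformaldehyde can stay if it labels nearly all control segments and agrees with glyoxal. Similar fractions with weaker mutant staining will go down as reduced signal. I'll request at least three pups per genotype per fixative, and accept a deficit only if a second protocol with near-complete control labeling also shows it.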